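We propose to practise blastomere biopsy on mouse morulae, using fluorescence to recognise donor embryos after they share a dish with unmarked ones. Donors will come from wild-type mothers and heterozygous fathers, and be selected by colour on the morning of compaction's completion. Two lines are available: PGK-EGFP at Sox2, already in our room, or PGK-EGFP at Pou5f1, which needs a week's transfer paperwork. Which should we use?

Review: These tags look interchangeable, but occupy genes that wake at different stages. A cassette's onset can be set by where it lands, probably through the regulatory elements or chromatin around it. With the convenient line, your carriers would still be dark on the working day, leaving you no donors to select and perhaps the impression that the males weren't transmitting.

Do the paperwork. PGK reporters come into view as their hosts begin strong zygotic expression, around eight cells for Pou5f1 and only at the blastocyst for Sox2. Only the former suits morulae. Before starting, image a batch individually against noncarriers and genotype it, to confirm clean separation by that morning. Expect about half to be green, and postpone selection if many are still borderline.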